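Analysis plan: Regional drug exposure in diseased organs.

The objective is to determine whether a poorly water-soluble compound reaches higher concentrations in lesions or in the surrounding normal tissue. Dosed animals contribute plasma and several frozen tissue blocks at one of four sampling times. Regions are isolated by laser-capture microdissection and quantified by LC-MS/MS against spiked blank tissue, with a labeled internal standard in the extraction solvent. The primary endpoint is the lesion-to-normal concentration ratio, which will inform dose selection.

An unadjusted endpoint could mistake poor recovery from lesions for poor penetration, even pointing in the wrong direction. Spiked standards cannot detect losses before extraction or incomplete release of bound compound.

Each animal will therefore also supply conventional homogenates of trimmed lesion and normal tissue. Stability will be tested in both matrices, and warm handling will be minimized.

For each tissue, both measurements will be fitted jointly to dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates will be modeled as C and microdissected samples as f × C, with a separate recovery f per tissue.

The endpoint will equal the raw ratio × f(normal) / f(lesion), and its interval will incorporate both factors' uncertainty. No adjustment is needed if the methods agree.

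Plots by tissue and time, before and after scaling, will test whether constant factors suffice. Scaled results will be identified, and anatomical differences between bulk and captured samples will be listed as a limitation.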